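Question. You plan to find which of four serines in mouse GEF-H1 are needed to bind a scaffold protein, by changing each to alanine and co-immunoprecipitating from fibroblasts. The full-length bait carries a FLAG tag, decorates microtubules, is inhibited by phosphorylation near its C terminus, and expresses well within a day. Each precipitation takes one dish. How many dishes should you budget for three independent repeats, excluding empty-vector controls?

Model answer. The count depends on whether each mutation can be trusted to change just one thing. A protein's functions rely on shared parts, so damage aimed at one often reaches another, and the intended target gets all the blame. In the fly receptor Robo3, a domain swap meant to prevent cleavage fails to do so and removes binding to a helper protein. Weak signalling could then be wrongly put down to lost cleavage.

Here, a substitution might disturb the bait's regulation, making a dispensable serine look essential. In human GEF-H1, S399A abolishes IKKε binding indirectly, by increasing inhibitory phosphorylation at distant S886. For the mouse protein and this scaffold, that is a suspicion to test.

Confirm the inhibitory site's mouse numbering, then prepare wild type, an alanine mutant of that site, and all four candidates on both backgrounds. Blot for scaffold and inhibitory phosphorylation, dividing each by precipitated bait. Compare singles with wild type and doubles with the inhibitory-site mutant. Raised phosphorylation, with binding recovered in the double, points to regulation. Ten constructs, run together three times, require thirty dishes.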